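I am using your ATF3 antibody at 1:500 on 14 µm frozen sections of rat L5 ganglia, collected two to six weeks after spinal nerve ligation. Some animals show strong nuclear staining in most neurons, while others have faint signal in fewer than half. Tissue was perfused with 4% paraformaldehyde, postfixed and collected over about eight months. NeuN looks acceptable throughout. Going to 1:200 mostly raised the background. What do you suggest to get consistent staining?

The likeliest cause is variable postfixation or storage, which can weaken ATF3 while NeuN still looks fine. Return to 1:500 and add retrieval in 10 mM citrate, pH 6, for 20 minutes at 85 to 90 °C, using well-dried adhesive slides. Incubate overnight at 4 °C with 0.3% Triton. For future tissue, standardise postfixation at two hours and store sections at −80 °C.

First try fresh sections from strong and weak animals together, with and without retrieval, and sort your results by survival time. ATF3 can decline over these weeks, so weak staining confined to late animals may be real. L5 axons can grow around the ligature and reach their targets in this period, which might contribute, so look for a translucent strand ventral to the knot in future dissections.

If early animals stay weak, check the ligation and ganglion level. A ganglion taken three to seven days after injury makes a good positive control for every run.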